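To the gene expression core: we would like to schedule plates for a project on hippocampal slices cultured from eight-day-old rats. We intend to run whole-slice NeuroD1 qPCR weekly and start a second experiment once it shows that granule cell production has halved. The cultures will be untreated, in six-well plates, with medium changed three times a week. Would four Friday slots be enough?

Before we book, consider that your trigger is a marker whose meaning was established in intact brain. Cells kept outside the body need not regulate it in the same way, so the pooled signal can outlast the event it is supposed to announce. A schedule tied to it then runs late, or never starts.

We suspect that could happen to you. In slices from week-old mice, bulk NeuroD1 can hover near baseline for two weeks while granule cell production falls about 90%. Continued expression in maturing cells is one untested explanation. If rats behave similarly, you could pass your halfway point before the first Friday and still be waiting a month later.

Please don't use NeuroD1 as the trigger without validating it. Book a pilot with freshly cut slices and days 1, 3, 7 and 15, pooling four to six slices per sample, and add DCX and Hes5. In untreated mouse slices these roughly halve by day 3 and later reach 20–30%, but your timing may differ. Give sister slices BrdU for 48 hours from day 0 or day 7, culture for 14 more days, and count BrdU/Prox1 cells per dentate area. Discard any transcript that stays level while those counts fall, and we can then schedule around the remaining ones.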